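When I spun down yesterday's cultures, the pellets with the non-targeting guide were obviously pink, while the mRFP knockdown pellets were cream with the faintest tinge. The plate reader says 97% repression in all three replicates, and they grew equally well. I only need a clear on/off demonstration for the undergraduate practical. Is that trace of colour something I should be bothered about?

No, that tinge is what 97% repression looks like. CRISPRi rarely silences a gene completely, and the remaining 3% of mRFP can be visible once the cells are packed into a pellet. With three matching replicates and equal growth, you have a clear on/off demonstration.

Keep the strains and conditions as they are, and have students compare pellets from equal culture volumes against white paper. If anyone spots the trace, it is a handy way to explain the difference between a knockdown and a knockout.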